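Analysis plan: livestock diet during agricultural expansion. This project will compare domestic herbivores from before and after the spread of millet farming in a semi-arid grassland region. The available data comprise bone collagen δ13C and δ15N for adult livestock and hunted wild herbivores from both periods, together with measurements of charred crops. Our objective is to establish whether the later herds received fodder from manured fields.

Wild C4 herbs can naturally exceed coexisting C3 herbs in δ15N, so parallel increases in both isotopes need not reflect management. We will therefore deduct D × Δf from the δ15N increase, where D is that wild offset and Δf is the change in C4 intake inferred from δ13C. Pending local measurements, D will be 2.3‰, with sensitivity runs at 1–5‰, zero and negative values. Only a remainder clearly positive after error propagation will make manuring a candidate. Because published findings conflict, we will check D against the wild herbivores' slope of δ15N on C4 fraction.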